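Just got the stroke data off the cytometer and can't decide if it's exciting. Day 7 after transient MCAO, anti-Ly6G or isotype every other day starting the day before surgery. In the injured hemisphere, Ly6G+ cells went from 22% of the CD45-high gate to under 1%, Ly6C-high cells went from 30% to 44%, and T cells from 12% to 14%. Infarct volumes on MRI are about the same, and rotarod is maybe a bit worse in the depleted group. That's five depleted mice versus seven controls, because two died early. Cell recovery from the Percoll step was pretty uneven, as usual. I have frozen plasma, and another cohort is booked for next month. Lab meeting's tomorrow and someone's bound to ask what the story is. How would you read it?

I'd present it as no evident benefit, with depletion still unconfirmed. Injected anti-Ly6G blocks the staining antibody, so under 1% could mean neutrophils are either gone or invisible.

Most of the other changes are arithmetic. Removing that population alone would take Ly6C-high cells from 30% to about 38%, and T cells from 12% to about 15%. The remaining rise to 44% could be noise, masked neutrophils entering the Ly6C gate, or real monocyte recruitment. Check which antibody you used, since murinized anti-Ly6G can raise monocytes, which might hide a benefit. With uneven recovery, you can't claim that numbers increased.

Tonight, plot each mouse with neutrophils excluded from the denominator, and look for CD11b-positive, Ly6C-intermediate cells with higher side scatter in the treated group. Show both deaths, since they could bias the survivors' results, but neither those nor the rotarod trend establishes harm at this size. Plasma G-CSF and CCL2 could later support a compensatory response.

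Next month, verify depletion at surgery and on days 3 and 7 using smears or intracellular Ly6G, and count monocytes per microliter of blood. Count neutrophils and macrophages in sections from a subset, since beads added after Percoll won't correct gradient losses. If monocytes rise, repeat with another regimen, such as rat 1A8 if yours was murinized, and recheck both populations. Randomize, blind, size the groups from your variance with allowance for deaths, and check casualties for pneumonia and hemorrhage.

For tomorrow, I'd say, "Infarcts were similar in survivors, and we're checking whether the myeloid shift is real."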